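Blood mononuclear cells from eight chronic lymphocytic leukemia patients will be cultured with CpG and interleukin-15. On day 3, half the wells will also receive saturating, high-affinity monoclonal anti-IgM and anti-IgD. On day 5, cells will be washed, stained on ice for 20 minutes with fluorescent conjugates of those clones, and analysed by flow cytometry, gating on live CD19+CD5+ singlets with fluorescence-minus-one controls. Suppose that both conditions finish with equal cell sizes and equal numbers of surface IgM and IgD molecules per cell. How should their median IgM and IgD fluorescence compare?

Fluorescence reports the number of epitopes available to the labelled antibody, which equals receptor abundance only when those epitopes are free. Here the treated cells have spent two days in saturating amounts of the very clones used for staining, so their surface IgM and IgD, including newly exported molecules, should be largely occupied.

Washing removes free antibody but leaves most bound antibody in place. For staining to recover, most of it would have to dissociate during the washes and 20 minutes on ice. High-affinity antibodies, especially when bound bivalently in the cold, typically remain attached for hours, so little exchange is expected. Internalisation cannot account for a difference, because surface numbers are stipulated to be equal, and fluorescence-minus-one controls cannot reveal masking.

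The treated cells should therefore show much lower median IgM and IgD fluorescence, possibly near background, falsely suggesting receptor downregulation. A valid comparison needs staining clones shown not to compete with the stimulating ones. Adding the unlabelled antibodies to previously untreated cells on ice, then washing and staining, would measure masking without internalisation and verify any replacement clones.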